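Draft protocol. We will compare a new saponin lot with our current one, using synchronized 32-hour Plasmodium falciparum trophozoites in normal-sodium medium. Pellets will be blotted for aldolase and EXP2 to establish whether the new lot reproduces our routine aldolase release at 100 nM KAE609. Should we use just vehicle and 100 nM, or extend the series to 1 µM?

Comments. A single customary dose can mislead when carried over to a target with a higher threshold, which then appears unresponsive. The inhibitor CX-5461, for unknown reasons, fails at its ordinary dose once cancer cells lack glutamine. In this assay, other cytosolic proteins can need 1 µM to leave fully, and look organellar below it.

Here, however, nothing is carried over. Aldolase is itself the target, in the cells and medium where 100 nM already releases it. Only the saponin changes, so take the first option.

1. Treat matched aliquots with vehicle or 100 nM for two hours.
2. Extract with each lot at 0.05%, wash twice in PBS, and blot.
3. Accept the new lot if aldolase leaves only after drug treatment and EXP2 stays.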